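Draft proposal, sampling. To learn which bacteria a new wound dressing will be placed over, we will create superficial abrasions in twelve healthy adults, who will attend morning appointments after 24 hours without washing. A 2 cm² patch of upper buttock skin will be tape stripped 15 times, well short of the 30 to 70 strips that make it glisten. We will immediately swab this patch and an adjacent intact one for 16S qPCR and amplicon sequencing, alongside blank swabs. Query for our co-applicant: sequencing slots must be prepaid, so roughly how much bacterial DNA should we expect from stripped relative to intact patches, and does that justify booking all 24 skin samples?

Upper buttock is a fairly dry site, plausibly carrying 10³ to 10⁴ bacteria per cm². A 2 cm² patch therefore holds about 2,000 to 20,000 cells. Allowing 10 to 30% recovery through swabbing and extraction, and four 16S copies per cell, gives roughly 1,000 to 25,000 copies per extract. Even intact skin is thus a low-biomass sample, and one unwashed day is unlikely to change that.

Fifteen strips represent a fifth to a half of the number needed for glistening, which might suggest that half the bacteria or more remain. However, bacteria are concentrated among the loose outer corneocytes, and the first strips remove the most material. If each strip takes 20 to 30% of the remaining accessible organisms, fifteen leave about 0.5 to 4%. The accessible bacteria run out well before the stratum corneum does, although results differ between labs on whether fifteen strips are enough to exhaust them.

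Follicles shelter a deeper population, but they occupy little of the surface and a swab reaches their contents poorly. Regrowth takes hours to days, so it cannot help an immediate sample. Human DNA may raise the total yield without adding any bacterial template.

With a tenth of each extract in a reaction, stripped patches would supply from under one to about a hundred copies, against a reagent background that can be tens to hundreds. Blanks would reveal this contamination but could not restore the missing signal, and deeper sequencing would simply read more background. Intact patches, at hundreds to a few thousand copies, have much better prospects. For stripped patches, qPCR can still set a useful upper limit on the load beneath a fresh dressing.

Expect stripped patches to yield roughly 1% of the intact bacterial DNA, uncertain severalfold either way, with most probably at or near blank levels. That risk does not justify booking all 24. Prepay for the twelve intact samples plus blanks, and assess the stripped patches by qPCR only. A large drop is very likely, although its exact size is an estimate.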